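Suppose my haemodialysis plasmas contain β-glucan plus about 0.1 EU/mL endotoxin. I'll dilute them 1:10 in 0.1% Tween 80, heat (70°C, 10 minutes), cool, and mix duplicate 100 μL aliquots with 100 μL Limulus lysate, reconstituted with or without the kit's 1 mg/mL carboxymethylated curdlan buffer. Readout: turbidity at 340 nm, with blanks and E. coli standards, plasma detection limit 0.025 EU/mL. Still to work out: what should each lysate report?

Limulus lysate has two triggers: endotoxin activates factor C, and β-glucan activates factor G. Both feed the same clotting enzyme, so both raise turbidity. Dilution and heating remove plasma inhibitors while leaving endotoxin and glucan largely intact. A large excess of carboxymethylated curdlan prevents factor G activation.

Could the blocker also hide real endotoxin? Factor C recognises lipid A independently of the glucan pathway, and the buffer is being used as intended with its own lysate. The plasma level is also four times the detection limit, so roughly three quarters of the response would have to disappear before it was missed. Any modest buffer effect is shared by standards run in the same lysate and cancels on calibration.

The diluted samples contain about 0.01 EU/mL, so results need multiplying by ten.

Unblocked lysate should report more than 0.1 EU/mL of apparent endotoxin, with the excess depending on the amount and type of glucan. Curdlan-blocked lysate should remain clearly positive and report the true endotoxin level, about 0.1 EU/mL of plasma.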